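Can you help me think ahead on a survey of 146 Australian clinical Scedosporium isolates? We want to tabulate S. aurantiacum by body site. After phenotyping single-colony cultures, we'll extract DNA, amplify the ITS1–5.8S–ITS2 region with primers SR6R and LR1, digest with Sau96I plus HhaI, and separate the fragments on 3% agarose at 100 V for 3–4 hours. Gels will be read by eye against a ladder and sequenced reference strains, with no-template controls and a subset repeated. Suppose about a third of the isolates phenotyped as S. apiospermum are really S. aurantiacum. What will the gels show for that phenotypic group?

Your primers should amplify the ITS region from both species, giving products too similar in size to separate reliably before digestion. The distinction comes from where Sau96I and HhaI cut. S. aurantiacum differs substantially from S. apiospermum in its ITS sequence, and your sequenced references will show the corresponding patterns directly.

I did consider whether variation within a species could mislead you, since two enzymes sample few positions. A gained or lost site could give an occasional variant, but to distort your table it would have to reproduce the whole S. aurantiacum reference pattern in many isolates. That is unlikely. An unfamiliar pattern is the more probable result, and you can sequence it. Very close relatives such as S. boydii may remain grouped with S. apiospermum, which doesn't affect your S. aurantiacum count.

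Of the handling steps, carried-over PCR mixture could slow digestion, but partial digests reveal themselves through residual full-length product and fragment sizes adding up to more than the amplicon. The long run could also leave the smallest fragments faint, or run them off a short gel. However, 3% agarose retains and resolves fragments of roughly a hundred to several hundred base pairs well, and the references experience the same conditions. Watching the dye front should be enough.

I would expect the phenotypic S. apiospermum group to split into two main patterns, with about a third of the lanes matching the S. aurantiacum reference and about two thirds matching S. apiospermum, perhaps with a few minor variants. Since the cultures come from single colonies, each lane should show one pattern, with repeats agreeing and no-template lanes blank. You can use those assignments for your body-site table.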